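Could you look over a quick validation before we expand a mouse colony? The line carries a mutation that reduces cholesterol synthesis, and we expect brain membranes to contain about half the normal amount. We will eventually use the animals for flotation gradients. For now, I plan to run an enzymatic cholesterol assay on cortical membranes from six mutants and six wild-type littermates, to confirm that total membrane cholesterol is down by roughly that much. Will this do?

Yes. A cholesterol reading can mislead when you use it to judge mild cyclodextrin treatment. In N2a cells, proteins can leave detergent-resistant membranes while bulk cholesterol reads unchanged and other lipids' shares fall. Labs differ on that result, so anyone using the treatment should check their own cells.

You are confirming a genetic halving of bulk cholesterol, which your assay measures directly. Run both genotypes together, stay within the standard curve, and express cholesterol per milligram of membrane protein. Treat each mouse as one replicate, and go ahead with that assay alone.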